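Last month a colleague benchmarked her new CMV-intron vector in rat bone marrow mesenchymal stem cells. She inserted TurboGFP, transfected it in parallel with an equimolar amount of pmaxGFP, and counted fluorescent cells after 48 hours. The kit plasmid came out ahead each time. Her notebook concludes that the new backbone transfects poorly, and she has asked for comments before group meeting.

Most people would start with the kit control, as she did, but matching promoters leaves the reporters unmatched. TurboGFP, despite its close kinship with the kit's GFP, tends to give fainter cells, so fewer cross the gate even with unchanged delivery. Her conclusion is premature.

She should put her insert, start context included, into the kit backbone and rerun all three plasmids together on separate days. If both TurboGFP plasmids trail pmaxGFP equally, the insert is responsible. Only a gap between those two implicates her vector. This also checks the thinly documented reporter effect in her own cells.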